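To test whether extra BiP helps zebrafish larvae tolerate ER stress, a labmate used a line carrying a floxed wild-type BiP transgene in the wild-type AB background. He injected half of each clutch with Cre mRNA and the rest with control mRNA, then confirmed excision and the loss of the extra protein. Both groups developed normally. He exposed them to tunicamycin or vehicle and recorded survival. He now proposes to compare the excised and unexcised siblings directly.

His comparison is sound. Floxed wild-type transgenes call for extra controls when they cover a homozygous mutation, particularly one whose product competes with the normal protein. An animal in that position may develop perfectly and still lack the reserve to survive stress. It has to be treated as a possible partial mutant and judged against siblings with an endogenous wild-type allele.

These larvae are on a wild-type background, so every one already has two normal endogenous copies of the gene. The transgene only adds to that supply, and excision returns it to baseline. Neither group depends on a rescue, and there is no reason to breed heterozygotes or estimate a wild-type share of the protein.

He should analyze survival as planned, accounting for clutch and dish, and use the vehicle groups to check for harm from the injections. He can report the difference, with its confidence interval, as the effect of extra BiP at the dose and stage tested.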